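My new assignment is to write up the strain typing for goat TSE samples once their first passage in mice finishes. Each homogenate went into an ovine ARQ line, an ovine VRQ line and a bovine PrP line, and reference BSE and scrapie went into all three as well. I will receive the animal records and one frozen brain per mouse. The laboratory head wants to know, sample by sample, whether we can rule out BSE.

Each blot arises from an agent converting a particular mouse's PrP, so the host leaves its mark. BSE sometimes emerges as 21K, and scrapie often emerges as 19K. I cannot even borrow expectations from another line with the same sequence.

That means no pooling. I will record every positive brain as 19K, 21K or mixed beside its own line's references.

My main comparison will be efficiency across hosts, calculated as fraction positive times survival score, omitting negatives lost before day 100. Mean survival among positives earns 1.00 under 200 days, 0.83 in the 200s, 0.67 in the 300s, 0.50 in the 400s, 0.33 in the 500s and 0.17 later. If VRQ falls below both ARQ and bovine mice, I flag BSE. Predominantly diglycosylated PrPSc in bovine mice would strengthen that call.

I can rule BSE out only when blots and efficiencies both point to scrapie. If they clash, or transmission is poor throughout, I will write "inconclusive". Validation is sparse, mixtures are untested and low titre can mislead, so I will run the calculation on our references first.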